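A bacterial culture making the pigment pyomelanin can go on browning after its precursor, homogentisate, has almost vanished. The precursor peaks around first colour, then probably oxidises away, so analysing a dark flask can suggest the wrong pathway.

In mixed blood cultures, low oxygen suppresses natural killer cells' interferon output on day three, yet seems to boost it by day seven, probably because the controls divide and lose output. Both measurements arrive after an early change has passed unseen.

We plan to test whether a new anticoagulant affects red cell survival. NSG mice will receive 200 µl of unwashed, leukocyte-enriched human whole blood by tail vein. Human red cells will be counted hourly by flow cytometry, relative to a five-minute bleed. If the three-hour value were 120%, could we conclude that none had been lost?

Nothing records the first five minutes, and a fast process can do much of its work in such a gap. As with the pigment, the early event is missed. As with the killer cells, a fallen reference inflates a ratio. Here, however, the late sample is the baseline, so moving the endpoint won't help.

Human cells are already partly sequestered at five minutes. With this product, that baseline lies in a trough, and normalized red cells tend to exceed 100% over two to four hours, apparently as cells return. A reading of 120% therefore cannot establish complete survival. Measure against the dose instead.

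1. Add about 20 µl of washed fluorescent mouse red cells as a tracer.
2. Measure the human-to-tracer ratio before injection.
3. Locate the trough with a pilot sampled densely from one minute.
4. Report recovery as each blood ratio divided by the injected ratio.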